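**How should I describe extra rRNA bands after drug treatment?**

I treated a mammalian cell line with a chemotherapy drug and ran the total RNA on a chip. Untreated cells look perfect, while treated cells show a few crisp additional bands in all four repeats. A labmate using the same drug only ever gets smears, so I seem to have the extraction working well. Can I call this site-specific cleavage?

**Best answer**

You need a Mycoplasma PCR on those cultures first. Your labmate may be seeing the real response, because clean cells given chemotherapy typically produce diffuse signal between 28S and 18S and below 18S. Infection can replace that with a few crisp bands.

Four repeats from one stock would all carry the same contaminant. Your perfect controls don't settle it either, since infected cells can yield intact RNA until they are treated.

If the PCR is positive, redo the experiment with clean cells, or cure yours and retest before using them. Should the bands give way to a smear, infection is implicated. Should they persist, specific cleavage is worth pursuing, as apoptosis and antiviral responses can both cause it. Evidence for the infection effect is narrow and its mechanism is unsettled, so check in your own line. Meanwhile, write "discrete bands, possibly due to contamination."

Your labmate can extract untreated cells alongside a dose and time series. Intact controls with smearing that grows with exposure would argue against bad technique.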